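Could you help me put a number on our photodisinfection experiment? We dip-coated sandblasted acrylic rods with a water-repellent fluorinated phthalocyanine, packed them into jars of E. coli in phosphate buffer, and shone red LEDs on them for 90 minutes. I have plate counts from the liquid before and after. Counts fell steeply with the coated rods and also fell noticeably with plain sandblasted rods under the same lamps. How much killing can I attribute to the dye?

You first need to know what the coated rods do in the dark. It is tempting to subtract the plain-rod loss, but that probably reflects cells sticking to rough acrylic, which your coating has covered. A hydrophobic fluorinated layer can nearly eliminate such losses, so subtracting them could understate your killing.

1. Run coated and plain rods, each lit and dark, at least in triplicate. Match roughness, packing, aeration, temperature and sampling times.
2. For each jar, calculate L = log10(initial count / final count).
3. Calculate the dye's effect as [L(coated, lit) − L(coated, dark)] − [L(plain, lit) − L(plain, dark)]. The second bracket allows for light or heat damage, assuming that losses act independently.

If the coated dark loss is negligible and the plain runs agree, credit essentially the whole reduction to photosensitization and report the plain-rod loss separately.

Evidence for reduced adhesion is narrow, so let your own dark jars decide. If they lose many cells, or you must exclude light-induced attachment, recover and plate the attached cells and compare total survivors.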